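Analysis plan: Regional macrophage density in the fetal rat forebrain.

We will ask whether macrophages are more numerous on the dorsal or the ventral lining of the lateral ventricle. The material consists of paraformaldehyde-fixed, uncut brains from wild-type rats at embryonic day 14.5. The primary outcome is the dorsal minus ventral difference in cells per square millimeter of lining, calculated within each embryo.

A count of this kind reflects both the cells present in life and their survival in place through processing. Macrophages on the lining face fluid and have no surrounding tissue for support. In mounted cryosections they can detach and collect on the slide, while uncovered floating slices lose them patchily. Such losses could imitate a regional difference, and no single multiplier would undo them. We will therefore secure the cells in gel before staining.

1. Closely stage-matched brains will be embedded in agarose with the ventricles intact.
2. Slices about 500 µm thick will be cut on a vibratome.
3. Each slice will be embedded a second time by gently dropping agarose onto it, with minimal prior rinsing or transfer. This step matters most, since the outer block does not cover the lumen that slicing opens.
4. A coverslip will be applied and then removed once the gel is firm.
5. Slices will be stained inside the gel for CD206 and Iba1, with ZO-1 marking the lining.
6. Confocal stacks will be acquired away from both cut faces. We will plot signal against depth and analyze only the evenly labeled range.
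7. For each region, density will equal attached cells divided by lining area. Unattached luminal cells will be listed separately, and cells inside the wall will be expressed per volume.

A pilot will settle conditions, starting from 4% paraformaldehyde fixation, 2–3% low-melting agarose near 37°C and antibody incubations of one to three days.

The approach rests on limited mouse evidence, so its use in rats, in deep ventral regions and with Iba1-based counts needs checking. Before comparing regions, we will inspect for denuded stretches, aggregates and cells on the glass. If reporter tissue becomes available, we will also image identical fields before and after staining.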